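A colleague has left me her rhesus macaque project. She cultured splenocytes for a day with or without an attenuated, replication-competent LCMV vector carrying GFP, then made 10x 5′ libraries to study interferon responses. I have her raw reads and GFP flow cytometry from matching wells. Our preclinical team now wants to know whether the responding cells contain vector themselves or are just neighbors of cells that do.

Do I need fresh tissue? LCMV RNA is not polyadenylated, which makes these libraries look useless for the question. Writing them off would be premature, though, because the ordinary 5′ oligo-dT primer picks up this RNA well in human blood cells. Macaque spleen is outside that evidence, so I will pilot one exposed sample and its control.

The essential job is rebuilding the rhesus reference with NP, GP, L, Z and GFP coding sequences entered as genes. After realigning, I will flag each cell with any of them and calculate the flagged share of each type. The control should be blank, and I would expect most signal in monocytes and dendritic cells. I also need to examine exposed lymphocytes and empty droplets for ambient RNA, and tighten my cutoff if there is much.

If that works, I can process the rest and compare interferon genes in flagged, unflagged and control cells within each type, remembering that some unflagged cells may be missed infections. I will order custom primers only if reads stay scarce where her flow data show clear GFP.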